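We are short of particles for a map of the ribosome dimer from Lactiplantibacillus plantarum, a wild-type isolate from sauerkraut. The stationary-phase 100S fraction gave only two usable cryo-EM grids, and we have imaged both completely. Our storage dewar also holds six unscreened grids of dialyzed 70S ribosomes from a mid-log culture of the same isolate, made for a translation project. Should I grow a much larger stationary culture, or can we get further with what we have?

Screen those six grids before growing anything. Their label records how the ribosomes sedimented, but they may now hold many true dimers. Your species makes long-form hibernation promoting factor (HPF), which pairs with itself. A lone ribosome bearing that pair has a free binding domain and probably picks up a vacant partner after leaving the gradient. This can happen even with mid-log material.

1. Mark dimers (D) and monomers (M) in a few dozen images, and calculate the proportion of ribosomes paired on the grid as 2D/(2D+M). Little is known about how yields vary among species, so base your decision on this count.
2. If pairs are common, collect a full dataset. Compare automatic picks with your marks, and pick by hand if miscentering or monomer contamination persists.
3. Verify that the partners meet at a recurring 30S–30S contact.
4. Classify old and new dimers together, retaining their origins, and combine them if they populate the same classes.
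5. Refine using a soft mask around one ribosome or subunit.

Also warn the translation team that their sample may contain dimers.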